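Membrane simulations estimate stiffness from the ripples that a bilayer's two sheets make together. A box sized for a simplified model can be too small for an all-atom model, whose sheets move together only over longer distances. Too few usable ripples then fit inside.

Dual-energy CT measures materials by comparing their attenuation at two X-ray energies. A body-size correction built for iodine overcorrects calcium, whose attenuation ratio changes less. In both methods, a setting treats a property of one class as universal.

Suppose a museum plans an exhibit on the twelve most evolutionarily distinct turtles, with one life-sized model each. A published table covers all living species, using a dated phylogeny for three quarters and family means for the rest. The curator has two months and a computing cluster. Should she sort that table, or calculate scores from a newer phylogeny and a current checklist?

The table fills its gaps with values typical of other species. Such estimates inherit the character of their source, whether or not the recipient shares it. Sequenced turtles correspond to the simplified membrane and to iodine, while missing turtles, which probably differ from them, receive the borrowed setting.

Family means can run about 40% high on average, whereas some other methods run low. An ordinary turtle could therefore displace a more isolated one. Unlike the CT correction, imputation cannot simply be switched off, because that would leave candidates unscored.

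The curator should recalculate, since imputed scores are not equivalent to tree-derived ones, which can survive incomplete sampling well. She should fix the dated molecular topology, constrain missing species to their genus or family, and sample complete trees. On each, she divides every branch's length by its number of descendant species and sums from root to tip. Because labs report mixed results, she should plot old against new scores by method to check for bias, then choose the twelve highest medians.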